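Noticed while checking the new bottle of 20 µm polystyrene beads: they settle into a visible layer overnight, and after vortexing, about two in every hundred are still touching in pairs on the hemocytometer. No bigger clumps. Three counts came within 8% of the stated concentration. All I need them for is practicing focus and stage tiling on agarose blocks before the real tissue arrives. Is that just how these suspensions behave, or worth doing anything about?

That's normal, and the bottle is fine to use. Polystyrene is slightly denser than water, so 20 µm beads sink a few centimeters an hour. Two percent in pairs is unremarkable, and 8% is within ordinary hemocytometer counting error.

For your practice blocks:

1. Vortex just before pipetting, since the beads start settling within minutes.
2. Mix them into 1 to 2% agarose cooled to about 45 to 50 °C. Around 10,000 to 20,000 beads per mL gives you 10 to 20 per cubic millimeter, enough for landmarks without crowding.
3. Set the block on ice so they stay distributed through its depth.

The occasional pair is actually handy for tiling, because it's easy to recognize in the overlap between neighboring fields. Start with 10 to 15% overlap, and look for doubled beads along the seams to check your stitching. Keep the stock in the fridge and don't let it freeze, which can cause real clumping.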